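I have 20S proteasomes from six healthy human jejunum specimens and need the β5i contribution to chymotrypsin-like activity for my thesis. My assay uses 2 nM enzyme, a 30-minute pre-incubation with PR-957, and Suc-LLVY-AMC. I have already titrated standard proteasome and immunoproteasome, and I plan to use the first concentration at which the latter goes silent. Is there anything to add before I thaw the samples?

Add a third reference, the β1–β2–β5i intermediate. It occurs in small bowel and takes more PR-957 to block than immunoproteasome does. At your planned concentration, its leftover activity would pass for constitutive β5 and make your β5i figure too low.

Purify it from standard-proteasome cells strongly overexpressing β5i, and verify that no β5 remains. Run it beside your existing references, a jejunum pool and, ideally, β1i–β2–β5i, over 10 nM to 10 µM with identical enzyme levels and timing. Use the concentration that silences β1–β2–β5i without touching standard proteasome or, failing that, separates them best.

For each specimen, find I = 1 − treated rate/vehicle rate, then f = (I_sample − I_standard)/(I_reference − I_standard), which assumes that activities add. Quote the range from the immunoproteasome reference (low) to the β1–β2–β5i reference (high). Without the new reference, go as high as standard proteasome tolerates and quote only a minimum.

This approach has not been validated in tissue, so test whether removing β5i with an antibody reduces the activity that survives treatment.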